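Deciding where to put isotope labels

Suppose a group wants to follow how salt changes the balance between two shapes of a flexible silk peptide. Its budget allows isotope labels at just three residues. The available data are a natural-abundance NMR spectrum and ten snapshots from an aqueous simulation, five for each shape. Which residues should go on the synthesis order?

Useful labels must distinguish the shapes. Remove the simulated waters, apply empirical shift predictors, which rival DFT for this purpose, and use only continuum solvent in any DFT. Although explicit waters improve absolute amide proton values, so few arrangements create scatter that conceals good sites.

Across all atom types, divide each nucleus's absolute mean shift difference by its pooled within-shape standard deviation. Label the best residues exceeding 3.29.

Because validation is sparse and laboratories disagree, compare hydrated and continuum results for several sites before ordering.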